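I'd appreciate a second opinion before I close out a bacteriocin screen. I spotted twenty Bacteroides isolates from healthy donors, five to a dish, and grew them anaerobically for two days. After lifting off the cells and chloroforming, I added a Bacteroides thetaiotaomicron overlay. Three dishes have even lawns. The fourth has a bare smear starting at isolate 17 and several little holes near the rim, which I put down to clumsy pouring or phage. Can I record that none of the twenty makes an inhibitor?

Please hold off, because that fourth dish may contain your hit. An inhibitor that barely penetrates agar can sit on top and apparently be dragged along by the molten overlay. Both the smear and the distant holes could come from one producer.

1. Photograph the dish, and describe clearing at the growth site, the smear, and the holes separately. Isolate 17 is your lead, but the holes have no assigned source yet.
2. Regrow all five isolates from that dish on separate plates. This is the essential experiment, as wider spacing cannot guarantee separation.
3. Mark the footprints before lifting the cells. Overlay replicates from different recorded directions, avoid swirling, and treat producer-free plates identically.
4. Accept an isolate if clearing keeps returning anywhere on its plates while the controls stay intact. Expect a different shape each time, and score only presence or absence.

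Movement by the overlay is not firmly established, so see whether the smears follow your pours. Similar gaps in the controls would implicate technique. Even a confirmed inhibitor needs further evidence before you call it a peptide.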